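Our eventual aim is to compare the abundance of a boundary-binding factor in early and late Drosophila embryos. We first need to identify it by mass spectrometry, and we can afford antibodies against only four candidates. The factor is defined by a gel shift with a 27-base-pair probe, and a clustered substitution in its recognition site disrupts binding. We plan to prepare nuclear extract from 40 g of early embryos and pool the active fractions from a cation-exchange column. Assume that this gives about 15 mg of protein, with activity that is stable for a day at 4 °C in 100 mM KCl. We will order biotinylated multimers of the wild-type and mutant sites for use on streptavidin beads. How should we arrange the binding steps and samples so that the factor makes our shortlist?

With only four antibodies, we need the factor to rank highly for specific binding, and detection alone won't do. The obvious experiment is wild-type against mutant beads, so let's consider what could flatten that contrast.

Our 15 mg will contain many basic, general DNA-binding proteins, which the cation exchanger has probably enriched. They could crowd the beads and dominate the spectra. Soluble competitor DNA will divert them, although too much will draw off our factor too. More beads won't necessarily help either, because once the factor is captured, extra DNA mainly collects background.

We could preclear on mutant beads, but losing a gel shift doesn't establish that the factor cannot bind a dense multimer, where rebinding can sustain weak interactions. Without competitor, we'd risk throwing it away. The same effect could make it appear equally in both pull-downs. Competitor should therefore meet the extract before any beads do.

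With competitor present, can we find out whether preclearing is safe? A small gel-shift pilot will tell us, if we titrate beads and poly(dI-dC) until mutant beads leave the activity in solution and wild-type beads remove it. Under those conditions, a mutant-bead supernatant keeps our factor while losing sticky proteins, whereas an eluate would carry them forward.

What control would match it? A wild-type-bead supernatant has lost much the same sticky proteins and also the factor, leaving little to leak into the comparison.

So we'd halve the pool in 100 mM KCl with competitor. One half meets mutant beads, and its supernatant goes onto fresh wild-type beads. The other meets wild-type beads, and its supernatant goes onto fresh mutant beads. With equal DNA loading and about an hour per round at 4 °C, we'd finish well within the stable day. We'd wash the second beads identically, elute with salt steps and submit the active fraction with its matching control.

We'd rank by enrichment, spectral counts and distinct peptides, keeping strong candidates even if traces appear in the control. Background will remain, but if the pilot works, we can be reasonably confident of shortlisting the factor, possibly as several subunits.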